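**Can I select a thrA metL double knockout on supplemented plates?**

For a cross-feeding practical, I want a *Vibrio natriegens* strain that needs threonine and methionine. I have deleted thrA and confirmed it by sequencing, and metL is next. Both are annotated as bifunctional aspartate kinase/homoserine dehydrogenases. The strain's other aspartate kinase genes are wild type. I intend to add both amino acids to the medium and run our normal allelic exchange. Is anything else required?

Go ahead as planned, with threonine and methionine at 0.2 g/L each.

Feeding becomes unreliable in *V. natriegens* when an edit abolishes diaminopimelate (DAP) synthesis, as removing every aspartate kinase or both asd genes would. External DAP does not appear to save those cells, possibly because they cannot take it up, so a complementing gene should go in beforehand. Your other kinases are intact and will keep supplying the DAP pathway. The thrA metL mutant grows with the two amino acids, so it needs neither a helper plasmid nor DAP.

Keep both supplements and your usual salts in the medium throughout integration, counterselection and colony purification. Identify metL deletions with primers outside the homology arms, sequence the product, and recheck thrA. Confirm that the vector's resistance marker has gone.

Before the practical, wash the cells and streak them on minimal medium with both amino acids, each one alone, and neither. Include the wild type for comparison. Those plates will establish the requirements your students should see.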